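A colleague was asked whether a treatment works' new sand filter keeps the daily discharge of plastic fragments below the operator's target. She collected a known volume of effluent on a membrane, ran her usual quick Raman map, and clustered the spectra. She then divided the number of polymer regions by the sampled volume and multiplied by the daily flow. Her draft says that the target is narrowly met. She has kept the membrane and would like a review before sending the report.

Recount the membrane from a photograph, identifying each particle with its own longer spectrum, before declaring the target met. Quick maps leave weak spectra unassigned, especially at edges, so fragments shrink or drop out. The count could be around half the true value, which would overturn a narrow pass. Area tends to suffer even more.

Clamp the membrane flat and image it in darkfield. Outline particles by thresholding against local brightness, and compare the outlines with several hand-marked fields, tallying misses and false detections separately. If particles touch, prepare a membrane with less effluent. Record about 20 s of signal near each centre and match it to a library.

If you measure a random n of N detected particles and confirm k as plastic, the daily discharge is k × (N/n) × daily flow ÷ the volume represented by the imaged area.

Do not simply double the old figure. Experience varies among laboratories, and your map may have lost more or less. Overlay it on the photograph to see which confirmed fragments it missed.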